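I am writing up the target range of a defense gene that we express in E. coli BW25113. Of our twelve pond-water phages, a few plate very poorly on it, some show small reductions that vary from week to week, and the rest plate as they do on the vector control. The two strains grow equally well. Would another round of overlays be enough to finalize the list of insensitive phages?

Plaque counts can stay normal even when every infection yields fewer progeny, so more overlays cannot establish insensitivity. Grow all twelve phages in liquid on both strains at matched density, starting near 0.001 phage per cell. Harvest once control phage has increased a hundredfold and is still climbing. Titer cell-free samples on a defense-free host, and divide control yield by defended yield. A ratio consistently above one across three biological replicates indicates defense, even with normal plaques. Liquid may also be more reproducible, although the evidence is narrow, so report both measurements.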